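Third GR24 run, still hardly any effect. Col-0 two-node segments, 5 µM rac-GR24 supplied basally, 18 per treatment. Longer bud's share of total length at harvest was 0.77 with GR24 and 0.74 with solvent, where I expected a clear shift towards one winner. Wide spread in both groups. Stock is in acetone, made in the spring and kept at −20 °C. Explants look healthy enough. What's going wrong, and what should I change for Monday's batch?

My best bet is that too little active GR24 is reaching the buds. It keeps well in dry acetone, but repeatedly opening a cold stock lets in water, and it hydrolyses in warm or alkaline medium. Uneven starting buds come next, followed by harvest timing.

For Monday:

- Make fresh 5 mM stock (1.5 mg/ml) in anhydrous acetone. Dilute 1:1,000 that day into medium at pH 5.7, below 50 °C if using agar. Replace liquid medium every two or three days.
- Use similarly aged bolts with closely matched buds under 2 mm, and randomise them. A head start can decide the winner regardless of treatment.
- Measure both buds daily for ten days, since a single harvest can miss a temporary difference. The curves will show if a winner stops and the other bud catches up, though that is a long shot in Col-0. Check total length too, as the ratio hides equal inhibition of both buds.
- Compare solvent, old stock and fresh stock, aiming for 30 explants each. With your spread, 18 could miss a modest shift.
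- Include max3 or max4 with and without fresh GR24, if available, as a sensitive positive control.

If only fresh stock works, discard the old one. If only the mutant responds, the compound is active, so try Col-0 at 1, 5 and 10 µM. If nothing responds, get a new lot of powder before running it again.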